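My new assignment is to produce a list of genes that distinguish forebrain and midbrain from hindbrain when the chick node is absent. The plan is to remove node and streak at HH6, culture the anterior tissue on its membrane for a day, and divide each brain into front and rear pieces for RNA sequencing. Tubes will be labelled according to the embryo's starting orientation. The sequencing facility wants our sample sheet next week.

I should grow these explants with their cut edges touching inside a close, complete barrier, and verify orientation before collecting RNA. Otherwise the loose halves can collide and push backwards into the slot, taking OTX2 tissue behind the hindbrain. My rear tube could then contain forebrain, blurring or reversing the expression differences.

After excision I'll remove yolk and saline, bring the sides together with an eyelash knife, and dot the membrane all around the explant with a soldering iron at about 250°C. I'll check contact again, mark anterior and incubate for 24 hours.

Only example images support this remedy, so a pilot comes first. I'll adjust the burn distance until the seam stays shut without scorching, then stain for OTX2, KROX20 and CHORDIN alongside confined intact embryos. For sequencing, I'll record healing, check regional markers in each pair of pieces, and analyse CHORDIN-positive explants separately. Stage-matched explants retaining the node will provide the comparison. I also expect ventral markers to be missing without axial mesendoderm, however well the midline heals.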